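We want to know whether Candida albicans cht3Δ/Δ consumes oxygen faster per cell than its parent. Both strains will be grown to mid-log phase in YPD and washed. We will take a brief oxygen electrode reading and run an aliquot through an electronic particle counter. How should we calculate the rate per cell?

Most people would divide uptake, R, by the count, P. But this mutant clusters in YPD broth. Particles averaging m cells contain mP cells, so R/P is m-fold too high and the true rate is R/(mP).

Measure m microscopically in both strains. If the mutant's is larger, try Winge agar at 30°C, where no separation defect is evident. Grow both for 24 hours, restreak for 14, then collect, wash and resuspend in PBS. Rescore, with broth-grown mutant as the clustering control. Measure R on that same suspension and divide by mP.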